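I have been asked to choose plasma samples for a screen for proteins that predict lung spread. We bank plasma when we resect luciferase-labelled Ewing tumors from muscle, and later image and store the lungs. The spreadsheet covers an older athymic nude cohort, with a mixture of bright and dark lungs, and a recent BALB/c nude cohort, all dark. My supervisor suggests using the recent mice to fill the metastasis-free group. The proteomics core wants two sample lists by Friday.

The screen depends on those labels, and I cannot yet call the dark mice metastasis-free. Light reports only deposits large enough to detect. BALB/c nudes may develop smaller metastases about as often, so perhaps half my proposed negatives are positive. The lists would also largely separate the strains, and more samples would fix neither problem.

I will assign labels by histology before releasing any plasma. All stored lungs need evenly spaced hematoxylin and eosin sections, with a human tumor marker for doubtful foci. I will record presence, count and size separately, recut the negatives, and sample more densely if anything new turns up.

This strain effect rests on little evidence and varies between labs, so I will check it here. For each strain, I will calculate the fraction of histology-positive lungs that glowed.

Then I can compare positive with negative mice within each strain, using the histological counts to judge whether we have enough samples. Dark mice without usable tissue stay unclassified. I will tell the core that the lists must wait for the slides.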